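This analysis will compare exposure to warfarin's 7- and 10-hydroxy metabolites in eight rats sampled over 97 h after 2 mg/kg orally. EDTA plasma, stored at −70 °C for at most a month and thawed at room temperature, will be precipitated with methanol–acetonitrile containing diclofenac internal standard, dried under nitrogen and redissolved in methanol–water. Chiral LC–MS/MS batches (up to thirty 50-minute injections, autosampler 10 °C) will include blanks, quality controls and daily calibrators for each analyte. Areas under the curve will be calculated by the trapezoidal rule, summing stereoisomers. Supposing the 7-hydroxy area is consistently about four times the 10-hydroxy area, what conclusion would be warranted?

Protein precipitation followed by LC–MS/MS works best for small, nonvolatile molecules that survive in plasma and dissolve readily once the protein is denatured. Your metabolites fit that description. Their recoveries and ionisation efficiencies may differ, but calibrating each separately deals with that.

The assumption most worth examining is stability, since daily calibrators would not reveal losses during storage. To create a fourfold difference from equal exposures, about three quarters of the 10-hydroxy compound would have to disappear while the 7-hydroxy compound survived. Losses on that scale are associated with compounds such as readily hydrolysed esters, thiols and catechols. These hydroxywarfarins have no comparably labile group, and their coumarin ring is robust under mild conditions. A month at −70 °C, an ordinary thaw and at most 25 hours at 10 °C should cause little loss. Even a selective 15% loss would only mean that a measured ratio of four was really 3.4.

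The other risk lies in interpretation. A metabolite's area depends on the amount reaching the circulation divided by its own clearance. Reading the ratio as a measure of formation would assume equal clearances, yet a phenol and a side-chain alcohol could easily differ severalfold in conjugation and excretion. That limits claims about pathways, but it does not affect the exposure comparison you set out to make.

You could conclude that, after this dose, plasma exposure to unconjugated 7-hydroxywarfarin over 0–97 h is about four times that to 10-hydroxywarfarin, with stereoisomers summed. Because the two have the same molecular mass, the ratio holds in molar terms too. It is a real exposure difference, although it does not establish that four times as much 7-hydroxywarfarin was formed.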